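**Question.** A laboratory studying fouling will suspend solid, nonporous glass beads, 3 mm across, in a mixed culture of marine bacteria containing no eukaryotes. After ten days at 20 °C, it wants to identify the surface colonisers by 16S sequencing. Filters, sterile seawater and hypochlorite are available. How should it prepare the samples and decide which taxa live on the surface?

**Model answer.** Position is to be inferred from washed samples, which is risky whenever material could be either on an object or within it. With algae, a bacterium living inside can dwindle from roughly a third of reads to less than 5% after bleaching, perhaps through internal DNA damage or loss of an abundant outside stage. Its location stays unresolved without imaging.

That confusion needs a habitable interior. Solid glass has none, and there are no eukaryotic cells in the film to provide one. Bacteria that stay with a bead must be in its surface film.

Rinse replicate batches of beads in sterile seawater, extract DNA directly from them, and sequence it alongside the surrounding culture. Report the taxa enriched on rinsed beads as surface colonisers.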